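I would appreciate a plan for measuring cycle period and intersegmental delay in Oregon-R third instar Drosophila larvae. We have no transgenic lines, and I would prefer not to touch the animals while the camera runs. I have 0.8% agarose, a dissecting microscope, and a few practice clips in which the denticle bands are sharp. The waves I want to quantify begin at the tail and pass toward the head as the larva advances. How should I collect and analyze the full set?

You can film freely moving larvae. A shortage of cycles arises with backward crawling, which seldom lasts beyond two waves unless it is sustained, for example by a filament of dental floss tied around the thorax. Your waves run from tail to head, so they are forward waves. Larvae make long runs of these unprompted, and a tie would only disturb them.

1. Coat a dish thinly with your 0.8% agarose. Keep the temperature consistent between sessions, since it affects crawling speed.
2. Rinse and blot a larva, set it on the agarose, and invert the dish so that you can see the ventral denticle bands.
3. Let it settle for 30 seconds, then record for 1–2 minutes at 30 frames per second.
4. Choose straight stretches containing at least three consecutive waves. Leave out turns, pauses, head sweeps, and contact with the wall.
5. In every frame, measure the lengths of A1 through A7 as the distances between adjacent denticle bands.
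6. Find the dominant frequency f of the A7 length trace. The cycle period is 1/f, which should be around a second.
7. Calculate the multitaper coherence of each segment with A7 at f, and confirm that it is significant before using its phase.
8. Unwrap the phases along the abdomen and convert them to seconds with delay = phase in degrees / (360f).
9. Regress delay against segment number and check that the points lie near a line. The magnitude of the slope is the intersegmental delay. Multiply it by f if you want a fraction of a cycle.
10. Average the bouts within each larva, then summarize across larvae, so that an especially active animal does not dominate.

Finally, check your sign convention against one movie, in which A7 should shorten before A6. Report the results as spontaneous forward crawling.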